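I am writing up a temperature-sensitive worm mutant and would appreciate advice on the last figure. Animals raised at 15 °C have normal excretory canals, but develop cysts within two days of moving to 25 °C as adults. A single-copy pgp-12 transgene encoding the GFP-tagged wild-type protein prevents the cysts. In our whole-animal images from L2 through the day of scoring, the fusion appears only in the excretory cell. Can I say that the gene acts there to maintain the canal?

Your defect arises in adults, and your images place the rescuing protein only in the excretory cell before and throughout that period. The usual interpretation therefore holds.

Rescue with pgp-12 becomes ambiguous when a gene acts in the embryo, as it does for canal defects present at hatching. Both pgp-12 and glt-3 reporters show expression in other embryonic tissues, so those experiments need confirmation with a cleaner driver, such as T28H11.8, or with cell-specific depletion. Your animals build normal canals at the permissive temperature, and you have already verified the driver at the stage being tested. You need no further constructs.

For the figure, shift wild-type, mutant and rescued adults together, and keep a matched set at 15 °C. Score cysts blind to genotype before the shift and two days later, repeating on separate days. Show the adult expression images beside the counts. You can then state that expression in the excretory cell is sufficient for rescue, supporting a cell-autonomous role in adult canal maintenance.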